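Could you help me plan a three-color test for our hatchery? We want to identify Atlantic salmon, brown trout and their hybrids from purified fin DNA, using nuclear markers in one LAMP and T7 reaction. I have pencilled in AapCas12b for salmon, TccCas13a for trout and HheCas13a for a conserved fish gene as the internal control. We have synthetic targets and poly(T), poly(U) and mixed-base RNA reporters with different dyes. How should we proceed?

Hold off on those assignments, because pure salmon could read as hybrids. Activated AapCas12b can cut the mixed-base RNA reporter while sparing poly(U). Labs have had differing results, so check your own mixture.

1. Run the intended mix with abundant salmon target alone and watch the RNA channels. This matters most, since blanks never activate Cas12b. Also test each activated enzyme against each reporter at your working temperature, with no-target partners. For Cas12b, use about 100 nM enzyme and guide and 1 µM reporter in amplification buffer. If nothing crosses over, keep your assignments.

2. If salmon lights the mixed-base channel, move trout to HheCas13a with poly(U), keeping salmon on AapCas12b with poly(T). Screen trout primers and guides and verify one-pot signal first, because HheCas13a sometimes gives none. BrCas12b is no remedy, as it cuts RNA too.

3. In that layout, give TccCas13a the internal control. Salmon will also light this channel, so salmon signal must itself count as proof of a valid sample. A completely dark tube is invalid. TccCas13a cuts poly(U) somewhat, so lower that reporter's concentration if the control leaks into the trout channel.

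4. Begin at 56 °C for one hour, with 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter.

5. Run no target, each single target, every pair and all three. Subtract the no-target background and divide by each channel's highest corrected signal. Abundant salmon target alone must leave the trout channel at baseline. If a stray trout signal requires activated Cas12b and persists without Cas13a, change the reporter.

Evidence for this three-channel design is thin, so repeat the reporter screen if you change temperature, buffer or Cas12 enzyme. Crude fin lysates, or traces of trout in abundant salmon DNA, would need separate validation.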